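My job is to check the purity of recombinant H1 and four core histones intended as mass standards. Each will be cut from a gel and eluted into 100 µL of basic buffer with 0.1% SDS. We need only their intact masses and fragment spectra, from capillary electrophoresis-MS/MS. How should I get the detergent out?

Most people would worry about unfolding the proteins, but masses and fragments don't require a native fold. What concerns me is putting a chemical treatment just ahead of a purity measurement. If it modifies the sample, its products get blamed on the starting material. A protein translated in red cell precursor lysate can likewise arrive at its assay carrying phosphates that the lysate added.

I'd ordinarily reach for acetone, but in base it probably condenses into protein-reactive compounds. The resulting +98 Da satellites would make me reject good standards. H1 can also become undetectable, which I couldn't have deduced from that chemistry.

Phosphates can be stripped off, but I know no such rescue here, and neither cold nor speed reliably prevents the trouble. So I'll add 33 µL of 100% (w/v) trichloroacetic acid to each eluate, ice it for 30 minutes, and spin at 10,000 × g for 10 minutes at 4 °C. This retains H1 in a pellet that redissolves. Acetone comes in only as two cold washes of that acidic pellet, and must be gone before I add basic buffer.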